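Biofilm cultures of Vibrio fischeri are so sticky that people delete a polysaccharide gene just to pipette them. In that background, a regulator can seem to repress a promoter that it barely affects in intact cells, even though mutant and control share the deletion. Nobody knows why.

Immunologists tell donor mice apart by the supposedly neutral labels CD45.1 and CD45.2. Yet in hosts lacking lymphocytes, normal CD8 T cells from the first strain can far outnumber those from the second, mimicking a defect in any mutant bearing the second label. This is also unexplained.

The common pattern, which we ask sequencing users to watch for, is that a strain adopted for convenience contributes to the measurement.

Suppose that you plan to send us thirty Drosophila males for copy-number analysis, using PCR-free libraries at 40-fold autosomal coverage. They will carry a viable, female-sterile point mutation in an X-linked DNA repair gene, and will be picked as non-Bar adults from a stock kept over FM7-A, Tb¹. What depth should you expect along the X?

The easy answer, 20-fold throughout, treats the maintenance strain as contributing nothing. Whatever it does contribute will be credited to the mutation. Here the convenience is the balancer, and unlike the bacterial and mouse effects, its contribution has a known physical basis and can be bred out.

FM7-A is an X;4 translocation. Its rDNA and roughly 25–30 X-tip genes travel on an unmarked fourth chromosome, which every balancer male needs to live. Non-Bar sons can inherit that fourth too, and tolerate one or two copies. Expect raised depth at the tip, up to about 60-fold, along with extra rDNA. Both could be misread as amplification caused by faulty repair.

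Before submitting, rebalance over FM7c and make a recessive fourth-chromosome marker homozygous to exclude the translocated piece. Keep that order, because FM7-A males homozygous for another fourth die. Outcrossing and discarding Bar flies is not enough. If you cannot rebuild the stock, tell us, so that we can flag X-tip and rDNA gains as possibly balancer-derived.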